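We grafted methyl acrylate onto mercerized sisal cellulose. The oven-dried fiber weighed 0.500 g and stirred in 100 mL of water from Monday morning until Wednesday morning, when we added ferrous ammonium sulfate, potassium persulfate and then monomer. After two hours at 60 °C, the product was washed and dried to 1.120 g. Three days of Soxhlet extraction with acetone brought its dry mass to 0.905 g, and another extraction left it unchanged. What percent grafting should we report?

Start with what the balance sees. Radicals grow some chains on cellulose and others in solution, so the crude mass is the sum of fiber, attached polymer and free homopolymer. Acetone removes the last term. Subtracting the starting fiber then leaves attached polymer:

Percent grafting = 100 × (extracted dry mass − starting dry mass) / starting dry mass.

The attached mass also depends on how much cellulose the reagents can reach. When dried, mercerized fiber goes directly into the reaction, it can gain almost nothing, probably because its pores have closed. The figure then says little about what the fiber could do after a day in water.

Your sisal spent two days stirring in water before initiation, so that concern does not apply. The unchanged mass after a second extraction also indicates that the removable homopolymer is gone. Use the ordinary calculation:

100 × (0.905 − 0.500) / 0.500 = 81%.

Report 81%, with the routine check that the infrared ester band near 1735 cm⁻¹ has grown relative to the mercerized starting fiber.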